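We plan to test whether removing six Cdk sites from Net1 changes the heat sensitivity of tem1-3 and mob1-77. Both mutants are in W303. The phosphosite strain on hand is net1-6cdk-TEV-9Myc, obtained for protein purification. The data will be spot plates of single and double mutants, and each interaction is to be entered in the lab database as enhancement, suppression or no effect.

1. Rebuild net1-6cdk untagged at its native locus in W303, for example by delitto perfetto, and sequence it. The stock could mislead you. Untagged net1-6cdk suppresses both your mutants, as well as cdc15-2 and dbf2-2, yet the tagged version reportedly worsens those last two. The tag and a hidden strain difference are both possible causes.
2. Confirm that early anaphase Cdc14 release is blocked. This checks the rebuild but cannot clear the tag, since tagged versions also block release.
3. Remove W303's dominant suppressor of mob1-77 by backcrossing the non-suppressing allele in at least five times. Either parent can supply the suppressor and mimic rescue.
4. Cross both net1 versions to each mutant in the same background. Include slk19Δ or spo12Δ crosses as enhancement controls, expecting lethality with tem1-3.
5. Grow cultures at 23°C and spot tenfold dilutions of singles and both doubles together, at temperatures revealing either direction.
6. If the versions disagree, add tagged wild-type NET1 and independent isolates to separate the causes.
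7. Enter the untagged result as the effect of the substitutions.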